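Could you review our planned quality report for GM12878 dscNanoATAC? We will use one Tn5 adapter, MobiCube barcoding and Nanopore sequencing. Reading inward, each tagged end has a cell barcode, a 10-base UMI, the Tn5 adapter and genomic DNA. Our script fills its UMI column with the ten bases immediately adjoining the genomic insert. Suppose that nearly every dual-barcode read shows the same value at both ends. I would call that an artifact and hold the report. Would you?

Yes. Real UMI matching is common in this kind of library, at about four in five dual-barcode reads, and those reads are worth keeping when their inserts align once. That applies when the bases being compared come from the random part of the primer.

Your script takes the ten bases next to the insert, which belong to the constant Tn5 adapter. They will agree however the ends were primed, apart from sequencing errors. The result would be an extraction artifact, and ordinary debugging is the right response.

1. Tabulate the extracted values. Expect one dominant value that corresponds to the inner end of your adapter.
2. Move the extraction window to the ten random bases between the cell barcode and the adapter, reading both ends in the same primer orientation.
3. Extract again from the raw reads, since a parsing mistake doesn't make the molecules faulty.
4. Confirm that the new UMIs are diverse, and recalculate their agreement.

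Discard the original matching figure, and hold the report until you have regenerated it from the correct bases.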